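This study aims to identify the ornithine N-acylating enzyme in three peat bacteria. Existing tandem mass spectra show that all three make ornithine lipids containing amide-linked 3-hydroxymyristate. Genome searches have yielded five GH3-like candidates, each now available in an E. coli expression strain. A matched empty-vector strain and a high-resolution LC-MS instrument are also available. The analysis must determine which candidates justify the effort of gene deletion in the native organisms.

Primary screen. All candidates will be assayed in supplemented crude lysate. None will be rejected on cellular lipid profiles, because active enzymes of this kind can appear silent in living E. coli. Low free fatty acid availability is suspected but not established, and fatty acids fed to cultures are converted to acyl-CoA.

Substrates. Every extract will receive palmitate, myristate and 3-hydroxymyristate in separate tubes. Matching only the native lipid would risk false negatives, since hydroxylated substrate can yield much less signal than non-hydroxylated substrate.

Reactions. Extracts, including the vector control, will be adjusted to about 1.5 mg/mL protein. Fatty acid (10 µL, 200 mM) will be dried with Triton X-100 (100 µL, 0.1%), resuspended in Tris and sonicated for 20 minutes. Each 200 µL reaction will comprise this suspension, 100 µL extract, 50 mM Tris at pH 8, 10 mM ATP, 10 mM MgCl₂ and 1 mM ornithine. The ornithine concentration is unvalidated and will be varied if necessary. After 45 minutes at 30°C, reactions will receive 500 µL methanol and 250 µL chloroform, followed by Bligh–Dyer partitioning.

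Detection. Organic phases from several matching reactions will be pooled. Target neutral masses will equal the summed substrate masses minus 18.011. The corresponding [M+H]⁺ values are 371.327 for palmitoyl, 343.296 for myristoyl and 359.290 for hydroxymyristoyl ornithine. Hydroxy acid samples will also be searched for diacylated products, which host enzymes may generate.

Decision rule. A candidate will advance if any acid gives a product that is absent from the vector control and strongly reduced by separate omission of ATP, magnesium and fatty acid.

Follow-up and limits. Before deletion, hits will be tested with further acids and amino acids, and with hydroxy acid plus a candidate O-acyltransferase lysate to seek mature lipid. Because the conditions derive from one enzyme in crude extract, negatives will remain provisional and preferences will be reported qualitatively.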